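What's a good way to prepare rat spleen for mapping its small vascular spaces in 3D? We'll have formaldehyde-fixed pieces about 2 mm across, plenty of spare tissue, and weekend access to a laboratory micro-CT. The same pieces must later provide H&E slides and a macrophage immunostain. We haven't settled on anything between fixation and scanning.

Start with what will occupy those spaces during the scan. X-ray images depend on changes in material, so a fine mesh steeped in something of similar density offers little to detect. That's the probable reason liver can be hard to image in wax. Spleen is also a cellular organ threaded with small blood channels, so I'd suspect that you could lose the finer ones and underestimate their connections.

Even so, try unstained paraffin first. It can resolve nuclei in kidney and cerebellum, though results don't carry reliably from one laboratory to another. Punch a narrow core, give it a weekend scan, and use drift correction and phase retrieval. If the slices show the spaces seen in stained sections of that core, stay with wax.

Otherwise, borrow the freeze-drying method that brings out liver microanatomy. Acidify the fixed tissue with acetic acid, rinse in PBS followed by ultrapure water, and dehydrate in ethanol. Snap-freeze and lyophilise to constant mass, having confirmed that your dryer tolerates ethanol. Skip eosin. Mount the piece rigidly in a closed, dry holder for scanning, then rehydrate and embed it in paraffin.

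Liver treated like this keeps most of its architecture and still takes H&E and certain antibodies, but can end up at about 30% of its starting volume. None of that is established for spleen, so measure your pieces, inspect them for cracks and ice damage, and compare the macrophage stain with an adjacent, conventionally processed piece.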